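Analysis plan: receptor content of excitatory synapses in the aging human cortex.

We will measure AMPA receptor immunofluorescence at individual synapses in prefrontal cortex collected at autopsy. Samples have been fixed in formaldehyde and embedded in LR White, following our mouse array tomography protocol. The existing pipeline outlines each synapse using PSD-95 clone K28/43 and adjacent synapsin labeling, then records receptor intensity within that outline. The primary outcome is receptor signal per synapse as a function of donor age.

We will replace K28/43 before collecting data, because it can lose nearly all specific labeling in embedded autopsy cortex despite identical processing. Our outlines would then mostly enclose background.

Sibling clones K28/77, our first choice, K28/74 and K28/37 will be titrated on serial 70 nm sections from several study donors. We will require puncta that span consecutive sections, adjoin synapsin and coincide with an independent PSD-95 antibody. One passing clone will serve for every sample. Evidence for these choices is limited and qualitative, so performance on our own blocks will decide.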